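An enzymologist would assume that changing serine to alanine merely prevents phosphorylation. At one position in phospholipase D1 it reportedly eliminates resting activity as well, and nobody knows why. The mutant's silence then overstates what phosphorylation does.

Cell biologists use a mutation in the regulator YAP to detach its partner TEAD. It also weakens association with SRF, another partner, so responses can vanish without needing TEAD. Whatever their mechanisms, both tools take away more than their labels promise.

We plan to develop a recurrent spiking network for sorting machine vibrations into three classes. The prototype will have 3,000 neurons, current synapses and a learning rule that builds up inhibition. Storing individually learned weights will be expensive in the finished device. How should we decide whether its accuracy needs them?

This calls for removing one property while keeping the system healthy, because collateral damage makes anything removed look indispensable. Shuffling the weights would be our mutation, aimed at learned structure. The counterpart of resting activity or SRF binding is inhibition suited to each neuron's input, whose loss probably destabilises firing. We could end up paying for needless storage.

A collapse after shuffling does not show that the gain needs learned connectivity. A random network with the right balance can recover nearly all of it, although the evidence comes from one model on an easy task.

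1. Measure g, mean inhibitory over mean excitatory charge per spike, before and after training.
2. Draw never-trained weights from the initial distribution, multiply inhibition by g_trained/g_initial, and disable plasticity.
3. Compare rates, irregularity and correlations with the trained network's, adjusting g if they differ.
4. Refit readouts and compare held-out accuracy across seeds, including the hardest vibrations.
5. Store learned weights only if they beat this control by enough to justify the cost.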